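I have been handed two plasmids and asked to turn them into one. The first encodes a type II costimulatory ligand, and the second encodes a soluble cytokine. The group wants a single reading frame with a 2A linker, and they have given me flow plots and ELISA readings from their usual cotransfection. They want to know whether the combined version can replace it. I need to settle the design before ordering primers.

My instinct is to put the ligand last, because 2A leaves some twenty residues on whatever precedes it, and this ligand binds through its C-terminal domain. But that could leave me with a pristine protein that hardly appears on the cell, while the cytokine readings look fine. Perhaps the earlier signal peptide interferes with membrane insertion, though the cause is unknown.

So the ligand goes first. I will keep its anchor, add no signal peptide and delete its stop. T2A comes next, then the cytokine with its own leader and stop.

I am borrowing this preference from a single pair, 4-1BBL and IL-12, so I need primers for the opposite arrangement too. The usual cotransfection will be my benchmark, at matched total DNA. At around 48 hours I will run flow on unpermeabilized cells and an ELISA, and losing either signal rules a design out.

Co-culture follows, as the tail might reduce potency. A weak response would send me to blot for incomplete cleavage, but would not alone make me abandon a construct that expresses well.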